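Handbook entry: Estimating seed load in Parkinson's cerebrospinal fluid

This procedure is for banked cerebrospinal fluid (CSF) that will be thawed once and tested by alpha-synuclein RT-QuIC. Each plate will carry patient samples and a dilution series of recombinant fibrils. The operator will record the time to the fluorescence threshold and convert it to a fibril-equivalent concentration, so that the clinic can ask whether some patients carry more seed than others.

1. Make tenfold fibril dilutions in seed-negative CSF, using the same CSF volume per well as for patients. A water or buffer curve can mislead in either direction. CSF shortens lags relative to water in one assay (pH 6.9, 50 °C), yet strongly inhibits seeding relative to buffer in another (PBS, 37 °C, beads).

2. Spike one low dose into seed-negative CSF from several individual donors, with water or buffer alongside. Equal doses can cross threshold hours apart in different people's CSF, which a single curve would misread as different loads. This step measures that variation but does not remove it.

3. Set the run length to accommodate the slowest donor, so that inhibited samples are not called negative.

4. Avoid blood-contaminated CSF. A few hundred red cells per microlitre can add several hours of lag.

5. Give the standards one freeze and thaw, like the samples. Recombinant fibrils in CSF show no obvious change through five cycles in at least one assay, although patient seeds may not be as stable. Do not substitute thawed water dilutions. In that same assay they seed markedly sooner than fresh ones, most of all at low doses, so no fixed offset repairs them.

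6. Before relying on frozen standards, split 50 pM and 50 nM (final) dilutions in your CSF diluent. Freeze and thaw half of each once, matching tubes, mixing and time spent liquid. Run everything in triplicate on one plate with unseeded controls, so that only freezing differs.

7. If the halves agree within replicate spread, accept one freeze and periodically recheck stored aliquots against fresh dilutions. Otherwise, confirm on another day, dilute all standards fresh, and note that their history differs from the samples'.

8. Report loads as approximate fibril equivalents, with the donor spread beside them. Leave patients unranked when their lags differ by no more than that spread.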